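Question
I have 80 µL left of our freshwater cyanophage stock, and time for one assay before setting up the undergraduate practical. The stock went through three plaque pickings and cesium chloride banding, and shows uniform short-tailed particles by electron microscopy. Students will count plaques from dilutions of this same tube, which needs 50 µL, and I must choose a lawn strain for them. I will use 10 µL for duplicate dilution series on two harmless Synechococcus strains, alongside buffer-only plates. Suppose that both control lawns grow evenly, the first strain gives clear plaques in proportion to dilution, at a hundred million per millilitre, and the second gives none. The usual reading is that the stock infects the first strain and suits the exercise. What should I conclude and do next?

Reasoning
The number to be recorded is a plaque count multiplied by a dilution factor. For it to arise, something in the tube must survive dilution, infect a lawn cell, multiply and spread far enough to leave a visible clearing. The question is whether any other route could give the same count and then fail in class.

Residual cesium chloride or a bacterial toxin could clear a lawn. Either would produce inhibition that fades with dilution, however, whereas these are discrete plaques whose number follows the dilution. Sick cells or a contaminated buffer could also leave holes, but those would appear on the buffer-only plates, which grew evenly. Induction of a resident prophage by some chemical in the stock is similarly hard to reconcile with proportional counts at high dilution.

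A subtler possibility is that the plaques come from a minority phage, while the particles seen by microscopy do nothing on this strain. Microscopy could miss such a passenger, although three plaque pickings and banding make it unlikely. More decisively, the students will dilute this same tube, so whichever phage made the plaques in the assay will make theirs too. Its identity would matter for a published host range, but it does not affect a counting exercise.

The blank second strain could reflect resistance or merely poor plaque formation under these conditions. Both explanations rule it out as the class lawn, and neither weakens the positive result on the first strain.

That leaves quantity. The assay leaves 70 µL, which covers the practical with 20 µL spare. At a hundred million per millilitre, the class's 50 µL contains five million plaque-forming units, and plating 100 µL of a hundred-thousand-fold dilution should give about a hundred plaques. Even a severalfold fall in titre would leave countable plates within an ordinary tenfold series.

The usual reading holds with high confidence: the stock infects the first strain and suits the exercise. The practical should be set up on that strain, under the plating conditions just used, with no further assay.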